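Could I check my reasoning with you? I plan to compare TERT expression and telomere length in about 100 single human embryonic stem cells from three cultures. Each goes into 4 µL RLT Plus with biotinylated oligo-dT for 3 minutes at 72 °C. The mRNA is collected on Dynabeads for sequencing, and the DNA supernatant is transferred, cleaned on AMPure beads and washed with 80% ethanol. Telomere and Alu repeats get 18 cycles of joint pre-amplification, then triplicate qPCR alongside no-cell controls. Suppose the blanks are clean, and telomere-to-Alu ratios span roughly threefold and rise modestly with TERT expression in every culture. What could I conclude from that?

You could conclude that cells expressing more TERT tend to have longer telomeres, modestly and reproducibly across your cultures. I do wonder about losing DNA during separation, but general loss removes telomere and Alu together and cancels in the ratio. With at least 92 chromosome ends per cell, even randomly losing half would add only roughly 10% scatter, which is small beside a threefold range and would weaken the trend. A consistent preference for either repeat would shift all cells alike. To create your result, that preference would have to track TERT in every culture, and identical handling gives little reason for that. So I'd report a positive correlation between TERT expression and relative telomere length.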